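A detection reaction receives everything in a sample, including substances that work against it.

Seawater chemists meet this when they pool two cartridge extracts before measuring surfactants with dyes. Negatively charged surfactants then conceal positively charged ones, probably by pairing with them, so combining material can erase a signal.

Protein chemists meet it when digesting blood plasma with a protease. Small solutes, possibly salts, depress cleavage even in dilute runs, and dialysis relieves the effect. In both cases, the target's companions lower the reading.

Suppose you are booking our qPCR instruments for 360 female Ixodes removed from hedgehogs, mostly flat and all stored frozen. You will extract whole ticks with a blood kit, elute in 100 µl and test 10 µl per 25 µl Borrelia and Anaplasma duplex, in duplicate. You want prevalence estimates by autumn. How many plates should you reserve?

Your count assumes that a reaction made up of two-fifths extract still works, yet interfering material rises with sample volume. The eluate corresponds to the pooled extract or plasma, and amplification to the dye binding or digestion. Infected ticks could read negative, lowering prevalence and forcing reruns.

Ticks taken from hosts can inhibit qPCR even when flat and kit-purified. Some extracts lose a target completely while others give normal Cq values. Experience varies between laboratories, so reserve a checking run first.

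Spike both targets into the master mix and test 40–50 negative extracts, spanning feeding stages, at 2, 5 and 10 µl beside spike-only controls. Count failures for each target and accept only a volume with none. Allow two 96-well plates for that, then about nine for the survey, provisionally at 2 µl in duplicate.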